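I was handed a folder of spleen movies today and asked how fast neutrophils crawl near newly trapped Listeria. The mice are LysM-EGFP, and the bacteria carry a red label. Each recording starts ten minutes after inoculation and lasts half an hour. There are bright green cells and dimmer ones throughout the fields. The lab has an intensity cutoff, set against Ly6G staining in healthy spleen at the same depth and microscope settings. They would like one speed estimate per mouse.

My first question is whether bright still means neutrophil in these recordings. That reading fails in established splenic Listeria infection, when neutrophils and inflammatory monocytes reach similar EGFP levels. The reporter follows lysozyme promoter activity, so activation or the arrival of less mature cells could close the gap. With movies of foci a day or two old, I would need another label or would have to call all the green cells myelomonocytic.

These movies end forty minutes after inoculation. That is well inside the first two hours, when the resting distinction has been used, and it leaves little time for cells to change their store of fluorescent protein. The cutoff was also checked against an independent marker in this tissue with these settings. I can use it as it stands.

First I will correct tissue drift, since movement of the whole field would add to every cell's speed. Then I will subtract background and segment the green cells, following the same procedure used to set the cutoff.

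Next I will link cells into tracks and inspect the places where they touch, because swapped identities create false jumps. I will classify each track by its median intensity, so one noisy frame cannot change its label. Tracks above the cutoff count as neutrophils.

Before looking at speeds, I will fix the distance that counts as near a bacterium. For the track segments within that distance, speed is path length divided by elapsed time. I will use the same frame interval throughout, since sparser sampling makes winding paths look shorter.

Finally, I will take the median across tracks for each mouse and report it as neutrophil speed from ten to forty minutes after inoculation. The folder already has everything I need.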